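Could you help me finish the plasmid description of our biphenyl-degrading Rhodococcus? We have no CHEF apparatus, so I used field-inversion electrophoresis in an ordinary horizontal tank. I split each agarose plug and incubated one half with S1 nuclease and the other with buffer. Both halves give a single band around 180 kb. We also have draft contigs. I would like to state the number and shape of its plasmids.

Blot both lanes with the wells attached, and hybridize with a separate, unique probe for every candidate replicon. Field inversion has the same blind spot as other pulsed-field formats. A large circle may remain at the origin until S1 opens it, then land on a linear plasmid of similar length. Your band therefore means at least one plasmid.

Choose candidates from contigs that will not join the chromosome, particularly those encoding replication proteins. Keep those shorter than 180 kb, since linear plasmids can assemble short. Test for closure by outward PCR and junction sequencing, and check that your probes do not cross-hybridize.

If one probe moves from the well to the band after S1 while another marks the band in both halves, two plasmids share that position.

Determine shape separately, because some circles enter gels untreated. Digest with an enzyme that cuts the replicon once, far from its supposed ends. Expect one full-length product from a circle and two smaller products from a linear molecule. Probe both sides of the site to see both pieces.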